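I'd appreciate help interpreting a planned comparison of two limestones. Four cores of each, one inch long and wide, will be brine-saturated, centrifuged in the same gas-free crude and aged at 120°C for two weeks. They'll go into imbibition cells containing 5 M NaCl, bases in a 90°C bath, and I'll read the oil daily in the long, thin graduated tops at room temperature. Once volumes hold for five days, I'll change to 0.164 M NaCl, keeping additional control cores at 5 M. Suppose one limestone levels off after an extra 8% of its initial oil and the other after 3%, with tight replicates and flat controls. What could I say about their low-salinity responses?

I picture an oil molecule leaving a pore, rising through hot brine and waiting for days in the graduated top. Could it evaporate? With roughly 2 mL of oil per core, assuming 20% porosity, the gap between 8% and 3% is about 0.1 mL. But the oil is gas-free and sits at room temperature in a narrow tube with very little exposed surface. Losing that much from just one limestone's cells is implausible, and the flat controls argue against continuing loss.

Could heat alone have pushed it out? It expands when first warmed, well before the switch. Any brief cooling during the exchange should affect both rocks similarly, and I'd give the controls fresh 5 M brine to match the handling.

Has it actually met dilute brine by the final reading? Salt should diffuse through half an inch of hot rock over roughly days to a couple of weeks, and both responses have levelled off, so slow exchange is an unlikely explanation.

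I'd conclude that both limestones respond to lower salinity, and that the first gives about five percentage points more of its initial oil with this crude at 90°C. Increased water-wetness is a plausible cause, although recovery alone doesn't establish the mechanism.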